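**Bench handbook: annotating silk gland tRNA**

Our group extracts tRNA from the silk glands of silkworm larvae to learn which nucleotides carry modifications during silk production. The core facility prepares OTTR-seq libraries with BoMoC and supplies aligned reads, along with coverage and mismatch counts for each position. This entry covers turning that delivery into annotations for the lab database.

Use two rate thresholds for confident annotations, starting at **above 10% for G and C and above 5% for A and U**. A shared 5% line tends to admit ordinary G/C copying errors.

1. Exclude precursors, which can dilute mature signals, and divide mismatches k by coverage n.
2. Take each reference base's 75th-percentile rate as t, because backgrounds differ.
3. Compute p = BetaCDF(t; k + 1, n − k + 1) and keep Benjamini–Hochberg adjusted values below 0.05 to screen out sampling noise.
4. Apply the two thresholds. This step matters most, because deeply sequenced unmodified sites can pass step 3 in every replicate.
5. Enter significant sites that fall short as moderate-confidence, since some are real.
6. Delete shadows near strong signals or in repeats only when they match patterns in well-mapped tRNAs, because true modifications can be neighbors.
7. Recalibrate, as the thresholds were chosen for archaea. Graph log rates by base, check that known sites such as m²₂G26 stand out, and move a threshold upward if much background lies above it.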